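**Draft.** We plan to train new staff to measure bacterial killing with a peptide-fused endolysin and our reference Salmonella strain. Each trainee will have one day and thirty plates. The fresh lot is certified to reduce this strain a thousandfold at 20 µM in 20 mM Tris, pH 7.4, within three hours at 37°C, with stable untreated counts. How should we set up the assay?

**Comments.** Cells dying in dilute buffer is the obvious worry, but the stable untreated counts dispose of it.

Relying on a single condition can also hide activity when that condition lies outside a candidate's working range. An uncharacterised fusion can look dead in Tris at pH 7.4 yet kill in HEPES or more alkaline Tris, and needs buffer, pH and time varied before rejection. This lot already kills this strain in the stated buffer, so that one suffices.

1. Suspend washed cells in the certified buffer at the certificate's density.
2. Add 20 µM enzyme, or an equal volume of storage buffer.
3. Incubate for three hours at 37°C, neutralise and plate.
4. Report log10(control count/treated count).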